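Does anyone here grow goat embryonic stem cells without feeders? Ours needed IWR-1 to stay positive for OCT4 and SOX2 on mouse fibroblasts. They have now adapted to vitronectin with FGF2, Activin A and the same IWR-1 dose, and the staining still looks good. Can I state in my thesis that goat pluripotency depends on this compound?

Not yet, because the dependence may come from feeder WNT. Bovine cells need IWR-1 on feeders but keep both markers without it for four passages or more in conditions like yours, unless WNT is stimulated. Reports conflict, and goats need their own test. Compare vehicle, IWR-1, CHIR99021 (start at 3 µM) and both drugs in two lines, with withdrawal on feeders alongside. Stain after four to five passages. If CHIR99021 alone is the only vitronectin condition that loses markers, your cells remain WNT-sensitive but can skip IWR-1 there in the short term. If vehicle cultures also lose them, keep it.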